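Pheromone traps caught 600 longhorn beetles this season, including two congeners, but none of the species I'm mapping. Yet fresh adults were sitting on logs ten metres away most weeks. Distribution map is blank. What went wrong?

Most likely your lure doesn't attract this species. Catching 600 longhorns shows that the traps work, and the fresh adults rule out the wrong site or season. Even congeners can need different pheromone components, and a compound that attracts one can inhibit another. Check what has been published for your species, and try that lure alone if you used a blend.

The next possibility is that it needs host odour too, so the logs outcompeted your traps. Add ethanol, plus alpha-pinene if it breeds in conifers. Less likely, beetles arrive but avoid capture or climb out, which calls for Fluon-coated panels and wet cups at log height.

To separate these, watch a trap while adults are active. No approaches suggests the lure, while landings without captures suggest the trap. Then compare your current lure, host odour, both together and a blank at four or five occupied sites, spacing traps about 20 m apart and rotating them weekly.

For the map, I'd switch to timed log searches, say three 30-minute visits per site in warm, dry weather, since some longhorns have no known long-range attractant. Rearing adults from infested wood is a good fallback. Your sightings are already valid records if you can confirm identity, date and place, so plot those now and treat the other trap sites as unknown.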